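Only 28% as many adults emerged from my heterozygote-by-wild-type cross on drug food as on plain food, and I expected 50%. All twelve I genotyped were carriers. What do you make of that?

Most likely the dose is a bit high for flies with one copy of the marker. Twelve carriers out of twelve suggests selection works, but you're recovering only about 56% of the expected carriers.

The drug also slows development, so count for another three or four days in case you stopped early. If this was only a vial or two, uneven egg laying could explain it too.

Next, put equal numbers of eggs on plain food and on half, three-quarters and full dose, three vials each, with wild-type controls. Use the lowest dose that kills all the controls. If Hsp70 drives the marker, uninduced expression may be too weak, especially for hygromycin, so include a duplicate set heat shocked at 37°C for 30 minutes on days 1, 3, 5 and 7. If yield stays low, genotype about 40 adults from plain food, where well under half being carriers would implicate the insertion itself.

If you only need carriers, just set up extra vials.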